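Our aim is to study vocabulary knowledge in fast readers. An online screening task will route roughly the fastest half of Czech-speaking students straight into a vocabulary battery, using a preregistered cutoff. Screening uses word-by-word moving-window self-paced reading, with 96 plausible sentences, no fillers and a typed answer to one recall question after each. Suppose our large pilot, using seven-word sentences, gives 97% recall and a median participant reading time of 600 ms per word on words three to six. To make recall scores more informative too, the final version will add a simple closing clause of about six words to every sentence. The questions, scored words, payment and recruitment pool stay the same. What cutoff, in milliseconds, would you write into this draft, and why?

Your pilot median of 600 ms would split a similar group in half if the task stayed the same. It is slow for plausible sentences, though. Recognising a word and pressing a key might take 350 to 400 ms, leaving roughly 200 ms of discretionary time. With 97% recall, that suggests people are carefully memorising a sentence short enough to hold whole.

The recruitment pool, payment and scored words are unchanged, so they should not move the median, and a large pilot makes sampling error a minor concern. It is tempting to add that a closing clause cannot affect earlier words. However, a moving window shows the sentence's length in advance, and over 96 trials readers settle on a pace for the whole task.

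Which way will that pace move? More material could encourage slower, more careful encoding. But the questions still concern the original content, so the new clause earns no reward for extra effort. Thirteen words are also much harder to rehearse verbatim than seven, which should push readers towards reading for meaning.

Meanwhile, the number of keypresses rises from about 670 to 1,250. At the old pace, reading would grow from roughly seven minutes to twelve and a half for the same payment. Readers get nearly twice the practice and a stronger reason to hurry. Word six also stops being next to the sentence ending, where people tend to slow. I expect these pressures to outweigh extra caution and remove perhaps half the discretionary time. Keeping 600 ms would then admit considerably more than half your students.

I would write 500 ms per word into the draft. I am moderately confident about the direction of the shift and less sure of its size. Before registering, run about fifty students through the exact final version and replace the provisional figure with their median, since immediate routing leaves no chance to repair the cutoff afterwards.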